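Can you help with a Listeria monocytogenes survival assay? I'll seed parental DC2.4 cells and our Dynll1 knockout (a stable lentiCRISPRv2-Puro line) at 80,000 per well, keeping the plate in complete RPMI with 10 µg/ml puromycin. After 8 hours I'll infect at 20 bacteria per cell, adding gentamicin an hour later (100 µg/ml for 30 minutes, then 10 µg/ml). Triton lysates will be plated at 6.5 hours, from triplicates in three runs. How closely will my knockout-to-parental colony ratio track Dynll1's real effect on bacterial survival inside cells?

Let's follow a parental cell from the moment we seed it. It lands in 10 µg/ml puromycin, and unlike the lentiCRISPRv2-Puro knockout, it has no resistance enzyme. Within minutes, the drug enters and starts terminating its growing protein chains. Over the next few hours, short-lived proteins disappear, truncated ones accumulate and stress responses begin. This is a full selection dose, typically enough to kill sensitive cells within a day or two.

At eight hours, when we add Listeria, our cell may still be attached, but it is already poisoned. It is likely to take up bacteria poorly and cannot mount a normal response requiring new protein. By lysis it has spent about 14.5 hours in puromycin. If it detaches, we wash its bacteria away, and if its membrane leaks, gentamicin kills them. Next door, the knockout acetylates the drug and carries on.

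Could unequal host death really move our ratio? Losing half the parental cells would roughly double it with no Dynll1 effect at all, and losses that large are plausible here. Normalising to surviving cells wouldn't rescue us, because the survivors are also impaired.

Now let's ride with the bacterium. Puromycin inhibits bacterial ribosomes too, so Listeria may grow more slowly in a parental cell than in one that inactivates the drug. The size of that effect is less certain, but it pushes the same way. Weakened parental defences could push back, though probably not enough to offset host loss.

So our ratio will not track Dynll1's effect, and will most likely be inflated, making the knockout look more permissive. We should remove puromycin from both lines a few days beforehand and keep it out of the assay, since the edit is permanent. Ideally, we compare against a non-targeting lentiCRISPRv2-Puro line, plate an early lysate just after the gentamicin pulse to correct for uptake, and check host viability at 6.5 hours.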